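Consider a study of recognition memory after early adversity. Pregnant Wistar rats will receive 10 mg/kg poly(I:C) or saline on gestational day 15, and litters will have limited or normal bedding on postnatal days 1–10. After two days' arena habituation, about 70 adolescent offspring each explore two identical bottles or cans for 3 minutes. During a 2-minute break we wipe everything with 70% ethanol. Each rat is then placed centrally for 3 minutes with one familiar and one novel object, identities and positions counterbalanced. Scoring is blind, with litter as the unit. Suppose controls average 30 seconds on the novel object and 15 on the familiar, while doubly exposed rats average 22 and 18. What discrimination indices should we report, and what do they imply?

Before reading these times as memory, I'd consider whether the rats simply favour one side of the arena. To produce the controls' two-to-one preference, the novel object would have to sit mostly on the favoured side, which your counterbalancing prevents. The same goes for a liking for bottles over cans. A much stronger side bias in exposed rats could dilute their novelty preference, but nothing here suggests one, and it would show in the sample phase.

I'd also ask whether the exposed rats explore too little to reveal a preference. They spend 40 seconds with the objects against the controls' 45, so both groups are well engaged. That roughly 11% reduction, applied evenly, would give about 27 and 13 seconds, well short of explaining 22 and 18. Similar sample-phase times would confirm that they had an equal chance to learn.

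Using novel minus familiar time, divided by their sum, report 15/45 = 0.33 for controls and 4/40 = 0.10 for doubly exposed rats, where zero means no preference. These correspond to 67% and 55% of exploration on the novel object. Your final values may differ slightly once calculated per rat and summarised by litter. The doubly exposed rats show weaker novelty preference, consistent with impaired short-term recognition memory at a two-minute delay. Whether 0.10 exceeds chance depends on the variation among litters, and whether the two adversities interact depends on the single-exposure groups.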